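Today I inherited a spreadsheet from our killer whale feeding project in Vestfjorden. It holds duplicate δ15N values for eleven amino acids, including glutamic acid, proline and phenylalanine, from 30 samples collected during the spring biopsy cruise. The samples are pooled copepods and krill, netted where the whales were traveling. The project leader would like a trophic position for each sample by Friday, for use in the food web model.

I should use the standard equation, TP = 1 + (Glu − Phe − 3.4)/7.6.

The project name made me pause, because that equation underestimates killer whales by around two levels. In their tissue the Glu − Phe gap opens less than expected, apparently in part because phenylalanine becomes enriched. With Norwegian killer whale skin I would try TP = 1 + (Pro − Phe − 3.1)/4.5. Since labs have had varying success with it and it can misrank species, I would verify it against known diets and stay within one population and tissue. I would look for slight diet differences by clustering amino acid profiles, without leaning on threonine.

These samples, however, are copepods and krill. The trouble concerns the animal whose tissue is measured, and whales swimming nearby do not introduce it. The conventional constants are well established for aquatic invertebrates low in the food web, so I can proceed normally.

1. I will inspect the standards and chromatograms, excluding peaks too small for duplicates to agree.
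2. I will average the accepted duplicates and subtract phenylalanine from glutamic acid for each sample. Phenylalanine supplies the baseline, so I need no separate algal sample.
3. I will subtract the marine producer offset of 3.4‰, divide by the 7.6‰ gained per step, and add one.
4. I will propagate the analytical error in both amino acids together with the uncertainty in both constants.
5. I will compare the answers with ordinary feeding biology. Grazing copepods should lie near 2, and omnivorous krill may lie somewhat higher. Anything far outside that range will send me back to the peak integration and sorting records.

Friday's table will list each sample's taxon, estimate and uncertainty, with the equation stated underneath. I will also note that each value describes a pool of animals collected in spring, since their diets may shift later in the year.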